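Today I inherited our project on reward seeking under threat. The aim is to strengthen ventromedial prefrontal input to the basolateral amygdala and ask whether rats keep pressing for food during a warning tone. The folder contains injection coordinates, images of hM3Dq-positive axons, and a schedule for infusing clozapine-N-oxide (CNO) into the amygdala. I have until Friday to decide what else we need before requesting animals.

A rushed experiment could credit a change in pressing to a stronger pathway when I had actually weakened it. Exciting cell bodies with hM3Dq does not guarantee more release from terminals. At this synapse, my working expectation for slices is about a third less evoked current. The mechanism is unknown, the evidence is sparse, and other laboratories get mixed results. I need my own measurement.

1. I will inject one group with channelrhodopsin and hM3Dq and another with channelrhodopsin only, then allow about six weeks.
2. I will cut amygdala slices that leave out the prefrontal cell bodies. At −70 mV in picrotoxin, I will set the light to evoke submaximal excitatory currents of about 100 pA, with pulse pairs 50 ms apart every 30 seconds. Staining for c-Fos cannot replace this, since it does not report release.
3. Once I have five stable baseline minutes, I will wash in 10 μM CNO and average the final five minutes. My percentage change is 100 × (CNO − baseline)/baseline. Its sign decides the project, so the test must be two-sided.
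4. I will divide the second amplitude by the first. A higher ratio alongside a smaller first current would suggest less release. CNO should move neither measure in controls.
5. I will also compare drug-free ratios between groups, in case expression alone alters release, although that is only a possibility.
6. I will run behavior as an activation experiment only if transmission increases. Failing that, I will consider stimulating terminals optogenetically or activating retrogradely targeted cell bodies. Each needs validation and could recruit collaterals.
7. For behavior, receptor and control rats will each be split between CNO and vehicle. I will measure locomotion, because altered movement could change pressing.

Friday's request will cover the slice animals, and I will note that slices cannot establish what happens in vivo.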